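Error bars leave out whatever the repeats hold constant. Simulating one protein many times can make one force field, a model of atomic interactions, look clearly superior. Yet variation between proteins, which those runs never sample, can exceed the difference between models.

Similarly, plankton feeding modes inferred from RNA can reverse with the reference database, probably because missing references look like silent genes. Resampling the reads cannot reveal this, since every resample uses the same database.

**Worked case**

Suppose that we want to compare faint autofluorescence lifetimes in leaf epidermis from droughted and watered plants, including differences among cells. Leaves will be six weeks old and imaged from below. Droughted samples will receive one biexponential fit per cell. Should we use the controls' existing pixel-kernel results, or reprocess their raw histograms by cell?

Reusing the results changes an analytical choice that replication within each group never tests. The fitting scheme is our single protein or database, and its effect would be attributed to drought.

In dim retinal images, pooling by cell can lengthen mean lifetimes, possibly by exposing a poorly sampled slow tail. Droughted leaves might therefore read too long, though this is only a suspicion, and laboratories' findings conflict.

Reprocess the controls, excluding one-pixel borders and requiring 300 photons per cell in both groups. Subtract their old values to measure your own offset, which can depend on counts and estimator. Compare single cells by phasor coordinates, since pooling may not make individual fit components dependable.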